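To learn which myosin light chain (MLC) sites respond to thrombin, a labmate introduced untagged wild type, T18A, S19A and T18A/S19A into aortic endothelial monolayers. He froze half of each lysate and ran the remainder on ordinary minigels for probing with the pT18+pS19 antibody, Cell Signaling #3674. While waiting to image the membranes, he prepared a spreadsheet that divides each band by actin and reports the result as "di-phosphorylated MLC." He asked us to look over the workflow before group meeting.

A #3674 band can come from MLC bearing just one phosphate. The antibody reacts on membranes with S19A modified only at T18, so he should anticipate signal from wild type and S19A, and nothing from T18A or the double mutant. His minigels cannot resolve phosphate number, and his spreadsheet would credit S19A with di-phosphorylation it does not have.

Testing native lysate would give false reassurance, since there the antibody picks out only the doubly modified form. Native MLC with a single phosphate mostly carries it on S19, which may explain the difference, although the substituted alanine could also allow binding. Each combination of mutant and assay needs separate evidence.

We recommend that he first collect resting and stimulated samples of every construct, harvesting near the three-minute thrombin peak. He should add total-MLC and pS19 blots, expecting pS19 in wild type and T18A. A vector-only culture matters because his untagged proteins run with endogenous MLC, which overexpression can suppress and so make useless as a fixed reference.

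The most valuable change is to count phosphates directly. He should cast 10% gels containing 30 μM Phos-tag and 60 μM MnCl2, run the same lysates, and wash the gels before blotting in transfer buffer, first for 30 minutes with 2 mM EDTA and then for 15 minutes without. Unphosphorylated MLC runs lowest, followed by the mono- and di-phosphorylated forms. Parallel blots with all three antibodies should place the S19A phospho-signal in the middle and show none for T18A/S19A.

His spreadsheet should then use total-MLC densities, calculating each fraction as one form divided by all three combined. Any microscopy requires its own controls, because S19A cells hardly stain even when T18 is phosphorylated.

These expectations come only from this antibody in porcine aortic cells. They leave the S19A band's brightness open, and other reagents or agonists need retesting.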